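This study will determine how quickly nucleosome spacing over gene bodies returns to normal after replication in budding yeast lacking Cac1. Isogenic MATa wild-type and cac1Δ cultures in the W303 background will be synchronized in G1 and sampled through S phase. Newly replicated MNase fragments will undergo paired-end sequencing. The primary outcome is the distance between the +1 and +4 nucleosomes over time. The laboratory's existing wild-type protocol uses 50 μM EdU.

Reusing that protocol could misreport replication stress as slow maturation, because this dose can activate the checkpoint and severely hinder S phase in cac1Δ. Identical labelling would therefore not ensure comparability.

Both strains will instead be grown in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, transferred to light medium during arrest, and released without EdU. CsCl gradients will separate each digest into replicated heavy-light and unreplicated heavy-heavy DNA. After verifying similar spread from origins, we will compare the spacing difference between fractions across strains, for DNA aged about five minutes onward.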